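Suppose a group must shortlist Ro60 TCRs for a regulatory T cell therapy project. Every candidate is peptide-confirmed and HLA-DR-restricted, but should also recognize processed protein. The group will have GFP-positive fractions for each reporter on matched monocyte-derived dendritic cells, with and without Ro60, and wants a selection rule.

Let B be the fraction activated without loading and M the largest fraction able to respond. In a simple model, loading activates a share p of the remaining responsive cells, giving

L = B + p(M − B).

The observed rise is therefore L − B = p(M − B). It shrinks when p is small, but also when B approaches M. A Ro60 reporter can have a large B on dendritic cells, so ranking by rise could reject a receptor whose epitope is processed well.

Nor can B count as evidence of processing. It might reflect the cells' own Ro60, but anti-HLA-DR would equally suppress recognition of another peptide or an unshared DR molecule.

It follows that the test needs a small B. Run monocytes or PBMCs in parallel, since they may provide one. As they present less efficiently, supply Ro60 in immune complexes to help keep p detectable.

Retain candidates with high, blockable baselines, retesting with another matched donor if no presenter is quiet. Advance those showing a blockable rise over controls on any presenter where B is low.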